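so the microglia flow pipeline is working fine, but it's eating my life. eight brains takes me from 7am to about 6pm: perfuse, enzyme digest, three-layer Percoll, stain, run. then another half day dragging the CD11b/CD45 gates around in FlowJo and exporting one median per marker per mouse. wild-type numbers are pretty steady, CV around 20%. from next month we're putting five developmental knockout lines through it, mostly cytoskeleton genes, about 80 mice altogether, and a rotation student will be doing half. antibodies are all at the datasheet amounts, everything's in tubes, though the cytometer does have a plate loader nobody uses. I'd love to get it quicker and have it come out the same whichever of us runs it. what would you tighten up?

I'd simplify the Percoll, stain in plates and template the analysis, but pilot each knockout before locking the gates. Cytoskeletal mutants may shift CD11b, CD45, scatter and recovery, so wild-type settings could quietly exclude the most affected cells.

1. Replace the gradient with one 30% Percoll spin, around 700 g for 15 minutes with the brake off. Compare yield and marker intensities on split brains, including mutants. Cold Dounce homogenisation is quicker than digestion if recovery holds up.
2. Titrate antibodies once, reserve single lots, and use a master mix with Fc block and viability dye. Stain in 96-well V-bottom plates, 50 µl for 25 minutes at 4°C.
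3. Use the loader with mixing and rinses, after checking carryover.
4. Batch a FlowJo template with a generous live, single, CD45-positive gate, including CD45-high cells. Exclude CD3, CD19, Ly6C and Ly6G, and add CD64 or CX3CR1 to help identify what's there. Inspect the whole CD11b range against a fluorescence-minus-one control, because developmental Arp2/3 loss can split CD45-low microglia into CD11b-high and CD11b-low populations. Other knockouts may not split, so check each.
5. Export counts, percent positive and histograms alongside medians, which can hide an affected subset. If CD11b splits, report each mouse's low/(low + high) fraction and each population's intensities. Add counting beads to catch cell loss.
6. Give both operators mutants and littermate controls in every run, blinded, with bead-standardised settings. Split a few brains between you first to check agreement.

If a line gives low yields, compare with IBA1 counts in sections before trusting its flow results.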